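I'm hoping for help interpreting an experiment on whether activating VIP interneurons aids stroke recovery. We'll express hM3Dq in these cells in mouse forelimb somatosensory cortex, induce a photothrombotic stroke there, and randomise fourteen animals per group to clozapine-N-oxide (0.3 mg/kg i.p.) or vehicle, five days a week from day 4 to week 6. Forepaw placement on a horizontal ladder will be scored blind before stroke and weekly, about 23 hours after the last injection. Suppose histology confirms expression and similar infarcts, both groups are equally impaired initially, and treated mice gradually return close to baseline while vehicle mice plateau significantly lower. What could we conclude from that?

Let's start with what differs between our groups. Both have the receptor, similar infarcts and equal initial deficits, so we can attribute the later separation to treatment.

Could clozapine-N-oxide be helping without hM3Dq? Some converts to clozapine, which has its own targets, and vehicle doesn't control for that. But 0.3 mg/kg is a low dose, and off-target behavioural effects are mainly a concern at several mg/kg. We would need the small amount of clozapine formed to produce a large, cumulative motor recovery by itself. That is unlikely beside activation of a receptor that is highly sensitive to it. Dosing stroke mice lacking hM3Dq would test this directly.

Could we just be seeing better performance while drugged? After 23 hours, the drug and its acute effects should be essentially gone, and the gradual improvement also fits plasticity.

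So we can conclude that the treatment improves recovery of forepaw placement, most likely by activating surviving VIP interneurons around the infarct, without reducing infarct size. The benefit outlasts each dose. Disinhibition of pyramidal cells is a plausible mechanism, though we haven't measured it, and we would need later testing to claim persistence after treatment ends.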